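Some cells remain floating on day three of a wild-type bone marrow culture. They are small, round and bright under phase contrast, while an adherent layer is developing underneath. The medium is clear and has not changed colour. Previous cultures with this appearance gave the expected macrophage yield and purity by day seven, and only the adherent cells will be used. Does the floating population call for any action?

No, this is normal for day three. Small, round, bright cells are typically a mixture of precursors that have yet to attach and other marrow cells, such as granulocytes and lymphocytes. Many precursors will settle over the next few days, while the rest die off or are washed away. The clear medium, developing adherent layer and your previous results all point to a healthy culture.

Carry on with your usual feeding schedule. If that involves a top-up on day three or four, about half the starting volume of warm medium with your usual M-CSF is typical. There is no benefit in adding an early wash, which could discard cells that would have become macrophages.

On day seven, rinse off any remaining floaters with PBS and harvest the adherent layer as usual.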